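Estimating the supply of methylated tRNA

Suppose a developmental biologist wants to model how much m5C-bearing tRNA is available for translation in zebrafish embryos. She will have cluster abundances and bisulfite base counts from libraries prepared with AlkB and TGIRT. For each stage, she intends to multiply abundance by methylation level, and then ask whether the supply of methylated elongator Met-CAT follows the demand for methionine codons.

The model first needs evidence that the retained Cs came from cytosines. Elongator Met-CAT combines C20 and U20 members, and its retention at position 20 is most likely due to TGIRT misreading a modified uridine. Ignoring other miscalls,

C/(C+T) ≈ f·m + (1−f)·e,

where f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is the rate at which U members read as C. Even with no methylation, a change in f or e can create an apparent developmental trend. Dividing by f inflates the false signal, and is valid only when U members measurably read almost entirely as T. A value of e cannot be borrowed from another sample or cluster.

Begin by listing each expressed member's base at every site. At mixed sites, try grouping reads by differences elsewhere that survive conversion, excluding all C/T differences, and count Cs per group with and without bisulfite. Discard signals supplied only by U members. Admit retention in C members once neighbouring conversion, leftover m3C and independent validation have been dealt with. If members cannot be separated, record unresolved retention and omit the site from the model.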